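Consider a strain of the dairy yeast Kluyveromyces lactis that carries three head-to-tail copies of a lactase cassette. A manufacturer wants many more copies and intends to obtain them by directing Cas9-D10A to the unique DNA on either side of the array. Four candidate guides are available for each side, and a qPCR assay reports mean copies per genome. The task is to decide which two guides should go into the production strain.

The best pair is usually unequal: one strong guide with a moderate or weak partner. Nicks break replication forks, which add repeats when they restart out of register, but the two flanks do not contribute independently. Two strong guides can deliver less than the sum of their solo gains, or fail entirely. Conversely, a nearly inactive guide can multiply a strong partner's effect.

Begin by measuring each guide alone in the finished strain, since strength depends on position and software predicts it poorly. The rate is copies gained divided by generations. Take a strong guide and, on the opposite flank, try a partner with a third to half of its rate. Try a weak partner too.

Induce pairs, single guides and a no-guide control in triplicate for about three days. Synergy is the pair's rate divided by the summed solo rates, but choose by absolute gain, because tiny solo rates inflate ratios.

This guidance rests on few pairs in Saccharomyces cerevisiae, so include a pair of strong guides to check it in K. lactis.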